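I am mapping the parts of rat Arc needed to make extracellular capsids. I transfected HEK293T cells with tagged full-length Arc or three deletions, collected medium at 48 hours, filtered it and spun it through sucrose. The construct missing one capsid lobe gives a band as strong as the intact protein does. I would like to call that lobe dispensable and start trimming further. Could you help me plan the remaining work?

Get electron micrographs before trimming anything else. A protein that cannot assemble may still give a heavy pellet band, possibly because aggregates leave on membrane fragments that pass the filter. Evidence for this is thin and comes from retroviral Gag, so check directly whether Arc behaves that way.

1. Repeat independent transfections with full-length Arc, the deletions and empty vector.
2. Blot pellets and lysates for the same tag. Report 100 × (mutant pellet/lysate) / (full-length pellet/lysate) as release of pelletable Arc.
3. Fix cells at harvest for thin sections, especially those expressing your promising deletion. Search the cytoplasm, cell surface and extracellular space.
4. Image the pellets too if capsids are scarce or the sections contradict the blot. You must be able to recognize capsids in the full-length sample before their absence elsewhere means anything.

Call the lobe dispensable only if the mutant releases recognizable capsids. If you find only aberrant material, the lobe is needed under these conditions, although its removal might simply misfold Arc. Until then, capsid formation remains undetermined.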